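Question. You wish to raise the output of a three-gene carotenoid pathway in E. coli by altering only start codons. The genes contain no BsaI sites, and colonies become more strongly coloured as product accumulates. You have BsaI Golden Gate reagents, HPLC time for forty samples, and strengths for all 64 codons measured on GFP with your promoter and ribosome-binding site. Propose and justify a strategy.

Model answer. Unwanted cutting during assembly is not a concern, since the genes lack the enzyme's site. What needs care is that the only available numbers were obtained on something other than the things being tuned. Values fitted in one context contain that context, and pull predictions towards it. In molecular simulation, for instance, a charge correction tuned on small alcohols transfers poorly to glucose, where it weakens hydrogen bonding at every hydroxyl.

Designing from the table would treat each enzyme gene as another GFP, just as the correction treats a sugar as another small alcohol. Some intended reductions might not occur, others might overshoot, and useful codons would be discarded as inactive.

Start-codon strength can vary severalfold between genes with identical upstream sequences, and even the canonical starts can change rank, probably because of mRNA folding and alternative starts nearby. I would therefore let the pathway's output choose. After inspecting each gene for early in-frame starts, I would amplify all three with NNN at the start, assemble them together and sequence the pool to check base balance. There are 262,144 combinations, so I would prescreen by colour, seeking a good combination without trying to see them all. The strongest colonies would go to HPLC for product and intermediates, with biomass recorded and the parent alongside. Finally I would sequence, rebuild and retest the best, keeping them even if they had no conventional start at all.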